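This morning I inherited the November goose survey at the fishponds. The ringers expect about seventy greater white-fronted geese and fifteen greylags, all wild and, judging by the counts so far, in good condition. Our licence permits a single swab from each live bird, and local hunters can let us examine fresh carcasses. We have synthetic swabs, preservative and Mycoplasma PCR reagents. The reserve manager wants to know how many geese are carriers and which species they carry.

The decision that matters most is where my one swab goes. With hens I would choose the airway, but the mycoplasmas of geese are associated with the cloaca and reproductive tract, and a goose need not be farmed or ill to have them there. I might find around three quarters positive at the vent and next to none in the throat. No choice of primers would repair that loss, so I will sample the cloaca.

At the net, I will slide a sterile swab gently 1–2 cm into the vent and roll it against the wall, because I want more than a smear of droppings. It will go into PCR-compatible preservative, then the cool box, and then a freezer at −20 °C or colder that same day. This is simply standard handling.

At the bench, I will begin with the genus-specific 16S rRNA PCR. Faeces can inhibit it, so each reaction needs an internal amplification control. Positives will get the M. anserisalpingitidis assay first, as I expect it to account for most, followed by those for M. anseris, M. anatis and M. cloacale. A sizeable minority may match none. I will sequence their 16S products, since they could be an unnamed goose Mycoplasma. I will also sequence part of rpoB from several M. anserisalpingitidis positives to confirm them.

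How sure am I about the site? The evidence is slight, comes mainly from dead birds in one region, and is particularly weak for greylags. The hunters' carcasses give me a check. I can swab both ends and compare the number positive only in the cloaca with the number positive only in the throat.

The manager will get positives divided by birds tested, split by goose species and swab site, with a sentence explaining that finding DNA demonstrates neither illness nor spread.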